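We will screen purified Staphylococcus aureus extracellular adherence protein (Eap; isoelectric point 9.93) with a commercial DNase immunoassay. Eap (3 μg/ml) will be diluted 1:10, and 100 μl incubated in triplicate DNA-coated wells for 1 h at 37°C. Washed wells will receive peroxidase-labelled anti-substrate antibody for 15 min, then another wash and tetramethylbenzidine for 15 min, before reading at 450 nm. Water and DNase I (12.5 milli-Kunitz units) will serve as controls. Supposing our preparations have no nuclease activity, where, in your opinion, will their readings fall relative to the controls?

Let's start with what this kit was built for: enzymes like DNase I, which cut DNA and let go. The colour reports how much DNA the antibody can reach, so treating lost colour as digestion assumes that nothing from the sample stays on the substrate after washing.

Now we put Eap in the well. With an isoelectric point of 9.93, it is strongly positive at assay pH, and it is an adhesive protein with several domains. We give it an hour on an immobilised polyanion, where it can make multiple contacts and bridge or compact strands. An ordinary wash is unlikely to strip it, so the antibody arrives to find intact DNA partly hidden.

Do we have enough Eap for that to matter? We add 30 ng per well, roughly half a picomole. As a rough estimate, that could directly cover several nanograms of DNA and obstruct more by compaction. A heavy coat would make the effect small, but if the accessible coat is in the nanograms to tens of nanograms, we lose a noticeable share of the signal. Could Eap instead capture the conjugate and raise the reading? It might, but nonspecific capture during 15 minutes in conjugate buffer is less likely than binding to DNA.

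So we should expect water to give the highest absorbance, DNase I a low one, and nuclease-free Eap to fall below water, most likely between the two, falsely suggesting nuclease activity. How far it falls depends on the coating density. To separate masking from digestion, we can add a high-salt wash before the antibody, treating the controls identically, since only masked DNA can give its signal back. We should also incubate Eap with DNA in solution, remove the protein with SDS and proteinase K, and run a gel, where the DNA should be intact.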